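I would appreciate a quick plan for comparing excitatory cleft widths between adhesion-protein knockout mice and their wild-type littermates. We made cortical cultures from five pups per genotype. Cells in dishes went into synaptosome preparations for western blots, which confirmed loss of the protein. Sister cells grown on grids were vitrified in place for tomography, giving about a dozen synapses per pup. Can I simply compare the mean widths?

Measure all the clefts blind to genotype, using the same membrane landmarks, then average per pup and compare the two groups as you proposed.

Had you imaged the isolated material, I would first separate open postsynaptic patches from sealed compartments, because patches can widen the cleft by nearly a third while their densities look normal. However, your synaptosomes went only to blots. The tomograms show junctions between unbroken cells, so isolation cannot have altered their spacing. Report the genotype difference with a confidence interval, with no further sorting or correction.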